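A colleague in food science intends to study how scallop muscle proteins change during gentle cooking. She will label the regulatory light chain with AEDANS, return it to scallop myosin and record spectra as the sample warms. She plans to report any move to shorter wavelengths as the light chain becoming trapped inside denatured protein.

That report could describe chains as trapped when they have escaped. On skeletal myosin heads, AEDANS-labelled LC1 is about 5 nm bluer free than bound. Scallop chains may differ, so she should measure hers alone, without unreacted dye, before and during warming, against unheated complex in matched conditions.

If it is never bluer, she can pursue burial or aggregation. If it ever is, claiming escape requires independent evidence matching the shift's onset and extent. Lacking that, she should report that heat alters the label's surroundings, leaving trapping and escape open.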